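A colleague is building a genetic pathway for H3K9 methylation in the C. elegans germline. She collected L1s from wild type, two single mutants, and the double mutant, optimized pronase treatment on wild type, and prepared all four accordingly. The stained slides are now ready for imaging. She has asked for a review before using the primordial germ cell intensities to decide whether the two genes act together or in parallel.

Applying the wild-type digestion time to every genotype is customary, but it can leave strains unequally permeable. One may open in 7 minutes while another needs 15–30, without any reported cuticle abnormality. If the double mutant is slow, poor antibody entry could masquerade as an enhanced phenotype and suggest parallel pathways.

She should inspect somatic nuclei on the existing slides, since blank soma makes a blank germ cell uninterpretable. The pathway itself should rest on fresh preparations, each stopped by appearance. Starting with equal pellets, she should sample 1–2 µL per tube every few minutes during digestion and needle passage. When pieces of worm and individual cells begin accumulating, she should immediately quench that tube with 900 µL serum-supplemented L-15, record the time, wash twice, and fix.

She can then compare per-worm averages of germ nucleus intensity divided by nearest somatic nucleus intensity, provided the mutations leave somatic methylation unchanged. If the double mutant withstands 30 minutes, its lack of staining supports neither model, and an independently constructed double is worth trying.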